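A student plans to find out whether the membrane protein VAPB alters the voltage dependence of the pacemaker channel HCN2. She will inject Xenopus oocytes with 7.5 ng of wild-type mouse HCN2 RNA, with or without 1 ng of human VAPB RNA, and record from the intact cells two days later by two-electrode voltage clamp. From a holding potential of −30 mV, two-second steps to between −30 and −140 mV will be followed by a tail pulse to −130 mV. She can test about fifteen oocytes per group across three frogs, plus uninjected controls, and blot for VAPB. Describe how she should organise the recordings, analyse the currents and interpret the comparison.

If this comparison misled despite quiet uninjected oocytes and a good VAPB blot, the likeliest unseen step would be treating two-second currents as steady state. HCN2 opens slowly near its midpoint, so slower opening can resemble a negative shift of several millivolts. This limits the mechanistic interpretation, although the comparison at two seconds remains valid.

Neither control reveals clamp error either. If VAPB increases expression, an extra 5 µA across roughly 0.5 kΩ of series resistance adds about 2.5 mV of error, which matters only for small shifts.

Endogenous cyclic AMP could conceivably mask an effect, but it shifts both groups, and the channel remains free to shift further by other means. Masking would require VAPB to act mainly through that same, nearly saturated mechanism, which nothing here suggests.

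The plan is therefore sound. She should alternate groups within each frog's batch, using 10 mV increments, constant temperature and solutions, and enough time at −30 mV for full closure. She should measure tails immediately after the capacitive transient, before further activation at −130 mV, subtract the baseline, normalise and fit each oocyte with a Boltzmann function. Midpoints and slopes should be compared within frogs, with amplitude reported separately. A consistent shift that persists at similar amplitudes shows that VAPB alters apparent voltage dependence, with a negative shift meaning that more hyperpolarisation is needed. Longer steps in a few cells would separate kinetic from equilibrium effects. No shift would argue against a substantial effect in intact oocytes.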